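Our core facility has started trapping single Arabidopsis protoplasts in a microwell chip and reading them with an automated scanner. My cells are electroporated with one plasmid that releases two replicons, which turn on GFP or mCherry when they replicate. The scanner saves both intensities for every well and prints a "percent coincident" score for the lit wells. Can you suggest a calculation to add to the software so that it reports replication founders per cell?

Have the software classify lit wells as GFP-only (G), mCherry-only (M) or both (B). For each chip, calculate a = ln(1 + B/M) and b = ln(1 + B/G). Output a + b as the founder mean and a/(a + b) as the GFP share, assuming independent Poisson founding. Flag chips where G or M is zero as having no upper bound.

The coincidence score falls both when founders are few and when one colour dominates. Sharing a plasmid does not prevent dominance, so a built-in 50:50 conversion could miss half the founders.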